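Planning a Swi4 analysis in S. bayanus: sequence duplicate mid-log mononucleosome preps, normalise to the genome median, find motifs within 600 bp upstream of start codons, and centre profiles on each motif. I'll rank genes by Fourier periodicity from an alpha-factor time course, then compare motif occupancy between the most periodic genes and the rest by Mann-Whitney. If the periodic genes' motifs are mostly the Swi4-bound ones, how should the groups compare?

The most periodic genes should have lower nucleosome occupancy over their Swi4 motifs. SBF, the Swi4–Swi6 complex, generally binds accessible DNA, whereas such a short motif also turns up by chance in many promoters, where it can sit unused inside a nucleosome. Your centred profiles should show a trough for the periodic genes and a shallower dip or flatter trace for the rest.

I did wonder about position, because 600 bp covers both the usual nucleosome-depleted region, roughly 100–250 bp before the start codon, and more occupied DNA. If functional motifs cluster in that region while chance matches are scattered, location alone could supply part of the difference. But that pushes in the predicted direction, and those motifs really would be more exposed. Sitting in an open stretch of promoter is one way a site becomes usable. To erase or reverse the result, bound sites would have to be covered at least as often as unused ones. A few promoters, such as HO, do have nucleosome-covered SBF sites, but these are unlikely to dominate the group. Matching motifs by distance would matter for the further claim that they are more open than their location predicts, which your comparison does not require.

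So the expectation holds. The periodic group should be shifted towards lower normalised occupancy in both replicates, with overlapping distributions, and Mann-Whitney should detect the shift given a reasonable number of genes.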